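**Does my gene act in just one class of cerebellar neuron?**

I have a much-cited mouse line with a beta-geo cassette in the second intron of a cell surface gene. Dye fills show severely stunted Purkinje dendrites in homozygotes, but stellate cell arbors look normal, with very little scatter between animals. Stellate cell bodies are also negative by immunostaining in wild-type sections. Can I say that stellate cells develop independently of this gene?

**Best answer**

You cannot say so yet. Transcripts may bypass that cassette, leaving enough protein for stellate cells even while Purkinje cells fail. Low scatter cannot exclude this.

Delete an essential early floxed exon with Sox2-Cre, backcross to remove Cre, and intercross. Verify protein loss by western blot, then compare both cell types across deletion, trap and wild-type mice of matching age and background.

Recheck the staining too, by imaging entire stellate cells across development with a tagged allele, since the protein could be dendritic. Meanwhile, claim only that this allele revealed no stellate defect.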